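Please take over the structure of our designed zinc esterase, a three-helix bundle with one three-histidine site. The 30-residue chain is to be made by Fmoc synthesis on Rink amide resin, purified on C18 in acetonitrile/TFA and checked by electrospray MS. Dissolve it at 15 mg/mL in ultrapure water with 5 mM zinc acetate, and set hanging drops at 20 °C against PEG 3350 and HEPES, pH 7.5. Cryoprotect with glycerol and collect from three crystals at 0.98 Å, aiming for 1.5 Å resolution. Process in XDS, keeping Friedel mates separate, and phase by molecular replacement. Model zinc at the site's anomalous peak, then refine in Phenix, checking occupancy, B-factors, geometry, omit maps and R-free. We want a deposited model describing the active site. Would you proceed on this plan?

First we should count zinc against binding sites. A 30-residue chain weighs roughly 3.4 kDa, so 15 mg/mL is about 4.4 mM peptide, or 1.5 mM bundle, and somewhat less after allowing for counterions. With one site per trimer, 5 mM zinc gives us at least three equivalents. Even after dilution in the drop, that should fill a site of micromolar affinity. Spare zinc may bind at crystal contacts, but those positions would have their own anomalous peaks.

Next comes acidity. The purified peptide carries perhaps 15 to 25 mM trifluoroacetate, and the stock in water may be acidic enough to protonate the histidines. However, most of that trifluoroacetate is counterion rather than free acid. Assuming the usual 100 mM HEPES, the reservoir solution, helped by the acetate, should bring the drop near neutrality. Zinc binding then takes far less time than crystal growth, and a brief glycerol soak is unlikely to empty a buried site.

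Will we see the metal? The zinc edge lies near 1.28 Å, so 0.98 Å is on the absorbing side and gives roughly 2.5 anomalous electrons. That is ample for so small a structure with Friedel mates kept separate. The peak alone doesn't identify the element, but trace nickel or copper could hardly fill millimolar sites in a synthetic peptide supplied with excess zinc. Zinc also resists the photoreduction that troubles copper and iron.

Finally, acetate could occupy the fourth coordination position, but at 1.5 Å the omit maps should distinguish it from water. Molecular replacement can slip in helical register, and the metal may sit on a symmetry axis, but the anomalous peak and planned occupancy, geometry and R-free checks should expose either complication.

I would go ahead as planned. Provided the crystals diffract as hoped, I am fairly confident that the risk of a misleading active-site model is low, and none of these concerns justifies changing the procedure.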